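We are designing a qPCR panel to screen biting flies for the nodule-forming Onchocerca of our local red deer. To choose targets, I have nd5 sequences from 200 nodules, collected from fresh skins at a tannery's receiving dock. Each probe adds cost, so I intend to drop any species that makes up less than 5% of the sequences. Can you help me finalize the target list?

That cutoff could discard O. flexuosa even if it is widespread in your deer. Its nodules mostly remain in the fascia over the back muscles, while those of O. jakutensis travel to the tannery attached to the skin.

Before dropping anything, visit the processor and examine paired skins and untrimmed carcasses, picked without regard to lumps. Collect from the inner skin and from the back and thigh fascia, then identify both sets by morphology and nd5. Choose targets from that combined inventory. If you must order probes first, include both species.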